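In mice lacking the complement protein C1q, staphylococcal protein A depletes target B cells less efficiently than usual, but added human IgG antibody roughly doubles depletion, to wild-type levels. A standard knockout comparison would therefore suggest that full depletion requires C1q, although it does not when suitable IgG is supplied.

Protein A targets B cells whose antigen receptors belong to the VHIII family. It also binds circulating IgG and needs it to deplete these cells. Equal doses of different mouse IgG subclasses support anything from no detectable depletion to the full effect, so matching total IgG is insufficient.

The knockout's weak response may reflect a different antibody pool. Alternatively, C1q itself may make a real contribution that human IgG bypasses or masks.

When a knockout responds weakly, first compare total IgG, subclasses and protein A-binding IgG in both genotypes' sera by immunoassay. If they match, test a direct role by adding back the deleted protein or acutely blocking it in wild types. If they differ, the comparison is confounded, so give both genotypes the same IgG:

1. Include protein A and vehicle groups for each genotype, with and without added IgG.
2. Give 1 mg of human polyclonal IgG intraperitoneally, 24 hours before transferring labelled target B cells. Do not substitute monoclonal VHIII-family IgG2a, which can make protein A challenge rapidly fatal.
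3. Give 1 mg of endotoxin-free protein A intraperitoneally four hours after transfer, and count splenic target cells 72 hours later.
4. Within each genotype and IgG condition, calculate depletion as 1 − (treated recovery / mean vehicle recovery).

If the gap closes, the deleted protein is not required under those conditions, although the original gap remains unexplained. If it persists, move to add-back or blockade. If a partial contribution matters, check for masking, first trying pooled wild-type mouse IgG and a submaximal challenge dose.

Mice lacking complement C3 or the Fc receptor gamma chain show normal depletion. Whether the problem extends to other antibody-binding agents, such as proteins G and L, or to hosts likely to have unusual IgG, such as germ-free mice, isn't established. Check sera in those cases before interpreting a weak response.

The standard comparison is right when the agent does not interact with host antibodies, or when you want the knockout's response regardless of mechanism. It also suffices when both genotypes respond equally and you only ask whether the deleted protein is required. Otherwise, check the antibodies before crediting the deleted protein, and if added IgG closes the gap, conclude "not required when this IgG is supplied" rather than "plays no role".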